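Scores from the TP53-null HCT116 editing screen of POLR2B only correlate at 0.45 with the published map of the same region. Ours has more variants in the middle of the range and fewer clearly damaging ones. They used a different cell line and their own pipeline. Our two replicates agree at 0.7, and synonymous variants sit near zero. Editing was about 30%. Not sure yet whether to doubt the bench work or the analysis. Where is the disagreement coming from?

My best bet is that your scores are noisier and more compressed than theirs, from weaker selection or incomplete editing. Neutral synonymous scores and replicates at 0.7 argue against a failed experiment, but don't establish dynamic range. Noise also explains part of the gap: if their reproducibility matches yours, you would expect only about 0.7 between studies.

The quickest test is to compare how well nonsense and synonymous variants separate in each dataset. These are the causes I would consider, in order:

- A remaining functional allele may mask damage. HCT116 is near diploid, so a variant's effect depends on whether the other copy is wild type or disrupted. If they used haploid HAP1, this is especially likely. Weak or widely spread nonsense scores would fit. The 30% editing matters less than what happened to the second allele, and the fix is a haploid line or one engineered to have a single targetable copy.
- Selection may be too short. Existing polymerase has to turn over before cells suffer. If nonsense scores are still falling at your last timepoint, extend to about day 14 to 21, with a baseline around day 4 or 5.
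- The pipelines may differ. Run their raw counts through yours, filter low baseline counts, check variant numbering, and scale each region to synonymous and nonsense medians. Rescaling the whole dataset won't change the correlation, but filtering and regional corrections can.
- Some differences may be biological. Consider cell line or TP53 effects only for reproducible outliers once the controls separate well.

Do the reanalysis first, since it costs no cells. If nonsense variants separate cleanly and agreement improves, it was mainly analysis. If they overlap with synonymous variants in your raw fold changes, change the experiment, keeping at least 500 edited cells per variant. Before repeating everything, test about ten discordant variants individually and genotype both alleles.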